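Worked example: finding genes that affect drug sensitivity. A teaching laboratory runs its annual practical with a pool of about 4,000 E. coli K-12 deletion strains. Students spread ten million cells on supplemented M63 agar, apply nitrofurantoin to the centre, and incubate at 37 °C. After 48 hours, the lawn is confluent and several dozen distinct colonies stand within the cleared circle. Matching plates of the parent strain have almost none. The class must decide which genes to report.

The drug is nitrofurantoin, which is not a sulfonamide, and colonies already clearly outnumber those on the controls. These plates can be scored now. A week's incubation is needed in sulfonamide screens, where resistant cells may grow so slowly within the zone that it looks empty at two days. For other classes under these conditions, 48 hours is generally enough. The class should sequence up to about 48 colonies per plate, list genes carried by at least two separate colonies, and confirm those candidates using the same 48-hour incubation.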